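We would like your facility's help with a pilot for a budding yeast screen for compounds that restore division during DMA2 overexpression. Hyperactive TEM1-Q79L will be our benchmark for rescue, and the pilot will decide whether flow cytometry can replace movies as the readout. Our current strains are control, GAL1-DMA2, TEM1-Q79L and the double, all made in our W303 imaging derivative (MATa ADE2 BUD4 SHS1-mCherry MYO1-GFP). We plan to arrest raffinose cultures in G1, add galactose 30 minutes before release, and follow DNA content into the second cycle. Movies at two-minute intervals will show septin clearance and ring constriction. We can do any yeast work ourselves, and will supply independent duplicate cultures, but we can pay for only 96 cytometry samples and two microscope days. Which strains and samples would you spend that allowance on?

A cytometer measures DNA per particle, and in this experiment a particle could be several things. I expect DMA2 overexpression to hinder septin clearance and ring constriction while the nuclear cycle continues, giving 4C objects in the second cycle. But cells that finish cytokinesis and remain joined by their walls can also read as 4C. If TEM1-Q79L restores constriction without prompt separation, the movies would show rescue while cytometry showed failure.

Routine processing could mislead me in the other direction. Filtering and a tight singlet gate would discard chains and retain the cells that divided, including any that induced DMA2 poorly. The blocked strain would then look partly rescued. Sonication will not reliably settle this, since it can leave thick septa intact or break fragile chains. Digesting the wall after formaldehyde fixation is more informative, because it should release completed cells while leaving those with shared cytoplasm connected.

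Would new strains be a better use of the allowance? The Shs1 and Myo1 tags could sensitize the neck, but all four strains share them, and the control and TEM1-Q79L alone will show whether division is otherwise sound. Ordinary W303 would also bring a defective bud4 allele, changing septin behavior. But could the benchmark depend on that very difference? Bud4 stabilizes septin rings, and TEM1-Q79L has to overcome a failure to clear them. Rescue that is complete in ordinary W303 might be only partial with BUD4 repaired, leaving cells that constrict but never divide. With only the present strains, you would risk rejecting cytometry because the benchmark itself had failed. That makes the second background a better use of samples than wall digestion, which cannot supply a missing positive control.

I would build the same four genotypes with the native W303 bud4 allele, keeping ADE2 and both tags. Use that allele itself, since a deletion need not behave the same way. Eight strains in duplicate at six times, from release into the second cycle, make 96 samples. Keep large events in the analysis so that chains are counted. Film one replicate each day, concentrating on GAL1-DMA2 and the double in both backgrounds. Compare the readouts within each background, and adopt cytometry where restored constriction comes with a returning 1C peak and less 4C.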